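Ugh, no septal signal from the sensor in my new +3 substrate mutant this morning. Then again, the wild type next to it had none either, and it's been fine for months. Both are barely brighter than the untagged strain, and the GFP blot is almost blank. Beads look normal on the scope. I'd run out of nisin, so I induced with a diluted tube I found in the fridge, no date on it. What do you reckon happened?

The old nisin had probably gone off, or was too dilute. Both strains failed and the blot is almost blank, so the sensor was barely made, and your mutant hasn't been tested yet.

- Make fresh stock in 0.05% acetic acid, freeze single-use aliquots and dilute on the day, since dilute nisin loses activity and sticks to plastic. Check whether your usual dose means pure nisin or powder, which is often only 2.5% active.
- Induce wild type with fresh nisin, old nisin and none, at your usual OD and timing. Include the mutant with fresh nisin to save a day.
- If fresh nisin also fails, restreak from the freezer with fresh medium and antibiotic, then check the plasmid, if you use one.

Confirm comparable sensor expression before scoring the mutant's septa.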